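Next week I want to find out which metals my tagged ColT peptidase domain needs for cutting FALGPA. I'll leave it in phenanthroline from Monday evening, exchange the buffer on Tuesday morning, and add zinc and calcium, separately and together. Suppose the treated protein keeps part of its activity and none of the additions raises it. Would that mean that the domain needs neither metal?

No, I couldn't conclude that. This is just how the isolated domain behaves after overnight phenanthroline, even though it needs those metals. After overnight EDTA it does recover, provided zinc and calcium go in together. My flat result could therefore reflect the reagent I picked. The leftover activity wouldn't show metal independence either, since plenty survives either chelator.

Labs don't all get the same outcome, so I need to see the comparison with my own protein. On Monday I'll set up an EDTA tube and a chelator-free tube next to the phenanthroline one, with both chelators at 10 mM and solvents equalized. After a night at 4 °C and desalting, each gets four treatments: nothing, 10 µM ZnCl₂, 10 mM CaCl₂ and both. I'll allow 30 minutes in the cold, keep those metals in the assay, and normalize to the chelator-free protein with both.

Rescue will mean a rise over the same tube's no-metal rate. If only the EDTA tube shows one, I'll take that as support for metal dependence and use EDTA from then on.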